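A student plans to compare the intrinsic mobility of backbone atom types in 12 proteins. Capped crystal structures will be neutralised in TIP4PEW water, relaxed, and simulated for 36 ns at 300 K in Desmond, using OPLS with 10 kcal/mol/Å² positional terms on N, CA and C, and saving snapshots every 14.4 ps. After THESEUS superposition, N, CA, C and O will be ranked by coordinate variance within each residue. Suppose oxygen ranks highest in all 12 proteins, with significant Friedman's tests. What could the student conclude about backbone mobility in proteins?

My first question is whether the four atoms are equally free to move. Positional terms on N, CA and C are springs tying those atoms to fixed coordinates, and oxygen has no such spring. As described, they stay on throughout the 36 ns.

Are they strong enough to matter? Thermal energy at 300 K is about 0.6 kcal/mol, so a 10 kcal/mol/Å² restraint alone limits an atom's total variance to roughly 0.1–0.2 Å², depending on the convention. Bonds to restrained neighbours reduce it further. Unrestrained backbone atoms commonly have variances of a few tenths of a square ångström, and much more in loops. The restraints would thus suppress much of the motion being studied, while oxygen could still swing about its pinned carbon. I would expect it to rank highest almost regardless of the protein's natural behaviour. Twelve significant tests would just reflect the same imposed asymmetry twelve times, and superposition can't undo that.

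I also wonder whether OPLS might leave the carbonyl too floppy. Parameter differences could alter the amplitude somewhat, but peptide geometry and stiffness are similar across standard force fields, so this is minor beside restraining three of the four atoms. Another force field with the same restraints would give the same ranking.

Oxygen may well be the most mobile in real proteins, since it lies furthest from the axis about which the peptide plane rocks. This design, however, would return that answer whether or not it was true.

The student could conclude only that oxygen moves most when the other three atoms are tethered, which doesn't establish intrinsic mobility. I would use the restraints during relaxation only, release them, equilibrate and repeat the ranking on unrestrained production runs.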